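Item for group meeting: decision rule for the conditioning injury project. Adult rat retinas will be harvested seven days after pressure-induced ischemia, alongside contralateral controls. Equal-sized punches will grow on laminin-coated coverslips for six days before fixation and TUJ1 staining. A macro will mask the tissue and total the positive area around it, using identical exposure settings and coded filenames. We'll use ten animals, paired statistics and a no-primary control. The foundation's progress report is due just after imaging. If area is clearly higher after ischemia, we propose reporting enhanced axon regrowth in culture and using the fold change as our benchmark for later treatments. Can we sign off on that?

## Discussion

What could raise the stained area apart from axon growth? Exposure and observer bias are handled by fixed settings and coded files. Pairing absorbs variation between animals. Could the fellow eye respond to the injury too? It could, but a shared response would more likely shrink the difference than create one. Ganglion cell death should also work against the ischemic side.

What else does ischemia change in the punch? After seven days, the Müller glia are reactive and the tissue is remodelling. I would expect cells to leave that tissue more readily and spread over laminin. So the two groups may differ in how many cells surround the explant, even if their axons grow equally.

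Would the macro count those cells? It would if they stain. TUJ1 recognises class III beta tubulin, which is a good ganglion cell marker in intact retina. But this tubulin is not exclusive to neurons, and I would not trust its selectivity in reactive cells after six days of culture. A few flat cells can cover as much area as a long stretch of thin axon. Does the no-primary control catch this? No, because the antibody would be binding its real target. Ten animals would only make the bias more consistent.

I can't say that migrating cells will dominate. I do think the risk is substantial, since it follows the treatment and points toward the hoped-for result. It would also carry into every later comparison with the benchmark.

I would not sign off on area alone. Before imaging, add a nuclear stain and a glial marker such as vimentin to the same coverslips. Then base the claim and fold change on thin, glial-marker-negative TUJ1 fibres traced from the explant, excluding cell bodies. If that cannot be finished by the deadline, report increased TUJ1-positive area and leave the regrowth benchmark open.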